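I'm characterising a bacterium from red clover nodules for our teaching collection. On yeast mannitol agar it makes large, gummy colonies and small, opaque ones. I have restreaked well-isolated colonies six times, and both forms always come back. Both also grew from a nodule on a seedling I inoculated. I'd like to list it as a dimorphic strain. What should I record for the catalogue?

For now, record "two colony types, purity unresolved". Different bacteria can cling together, found one colony and share a nodule, so a mixture could pass both your checks.

The essential step is to break up clumps before plating. Suspend one colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. There is no established concentration, and the advantage over vortexing alone is untested, so run a dilute series beside a detergent-free tube. Use a level that both forms survive, because killing one would look like purification.

Plate dilutions, incubate for at least a week, and subculture several gummy and several opaque colonies. Check whether each line keeps one appearance and gives the same BOX-PCR fingerprint in three independent cultures. Inoculate clover with each separately, including uninoculated seedlings, and check that nodules return only the type applied. Keep any line that fails to nodulate. Identify them all by 16S rRNA and housekeeping genes.

Stable, genetically distinct lines need separate catalogue entries. Consider dimorphism if they match genetically, especially if dispersed cells still produce both forms.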